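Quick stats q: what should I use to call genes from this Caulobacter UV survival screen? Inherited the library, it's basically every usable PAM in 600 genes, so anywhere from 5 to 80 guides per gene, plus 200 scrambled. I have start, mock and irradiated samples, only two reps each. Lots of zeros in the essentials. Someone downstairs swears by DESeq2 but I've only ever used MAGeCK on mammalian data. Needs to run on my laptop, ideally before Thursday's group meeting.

Use MAGeCK. It works fine on bacterial counts, runs in minutes on a laptop, and you already know it. DESeq2 is good at guide-level testing, but you'd still need to combine guides into gene calls.

Run mageck test with irradiated as treatment and mock as control, since that isolates UV survival, then run mock against start separately to see growth effects. Supply the scrambled guides with --control-sgrna and use --norm-method control, after checking that they have decent counts and no wild outliers. Add --paired if each replicate was one culture split into mock and UV.

Before the UV comparison, drop guides with fewer than about 30 reads in either mock replicate. Don't filter on irradiated counts, because a guide that is healthy in mock and zero after UV is exactly what you're after. The zeros in your essentials most likely mean those strains dropped out regardless of UV. Keep the guides missing from mock for the growth comparison, filtering that one on start counts.

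Assuming this is CRISPRi, an every-PAM library also contains many weak guides targeting the template strand, so restrict the main analysis to those targeting the non-template strand. For essentials left with fewer than three guides, run the template-strand guides separately and label those calls. They repress mildly enough to persist, yet can still give a phenotype in very dosage-sensitive genes. Plot the ribosomal ones as a group against scrambled, since reduced translation can protect against killing. That's uncertain for UV in Caulobacter, so check for a modest growth cost in mock and later confirm any protection by colony counts. A flat result is inconclusive, and genes with fewer than three guides in each run are not assessable.

Your uneven guide numbers matter because genes with 80 guides can reach significance on small effects, while those with five may miss it. I'd call hits at an FDR below 0.05 and an absolute median log2 fold change above about 1, with the same direction in both replicates. If heavily tiled genes still dominate, rerun with five to ten guides per gene, chosen by position, and see which hits hold.

For Thursday, show replicate agreement and a plot of UV effect against growth effect, labelling uvrA, uvrB, uvrC and recA if they're included. They should be sensitised, and if they aren't, check the sample labels and UV kill before trusting the list.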